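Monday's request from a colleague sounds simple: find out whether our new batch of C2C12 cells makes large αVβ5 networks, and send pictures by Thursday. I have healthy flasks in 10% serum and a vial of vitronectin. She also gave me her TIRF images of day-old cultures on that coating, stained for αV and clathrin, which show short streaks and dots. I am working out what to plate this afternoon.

A quick vitronectin experiment could wrongly label these cells unable to make networks, since large ones need about ten days there. I will instead spread cold, neutralized collagen I very thinly, polymerize it into fibrils for 30 minutes at 37 °C, seed it wet with serum present, and fix at 48–72 hours. Collagen's head start is not well quantified, so I will run vitronectin alongside. I will identify networks by interconnected αV and stonin1 staining and measure clathrin separately, because most of a network contains none.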